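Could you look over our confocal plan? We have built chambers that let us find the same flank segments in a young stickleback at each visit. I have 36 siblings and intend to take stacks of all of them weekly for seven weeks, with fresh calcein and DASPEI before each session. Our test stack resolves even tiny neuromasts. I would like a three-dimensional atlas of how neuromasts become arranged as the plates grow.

Keep the chambers for following bone, and build the neuromast atlas from separate fish. Stickleback neuromasts are reported to stain unreliably after repeated DASPEI, and better resolution cannot reveal an unlabelled organ. Your atlas could show false losses and late arrivals, however good the test stack looks.

Put eight individually housed fish on weekly calcein alone, at 0.2% for 10 minutes, with two washes and light anaesthesia for imaging. Use the other 28 in batches of four, timed to span hatching to full plating. Each gets calcein and, one or two days afterwards, its only DASPEI bath, at 0.025% for 15 minutes. Rinse it, collect the stack and retire it. Confirm beforehand that your confocal settings separate the dyes.

Arrange the stacks by plate count and map neuromasts segment by segment. Describe the neuromast sequence as reconstructed across animals.

The evidence is thin and other groups have had mixed results. If you want individual neuromast histories, first check that restained fish match newly stained siblings of the same stage over all seven weeks.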